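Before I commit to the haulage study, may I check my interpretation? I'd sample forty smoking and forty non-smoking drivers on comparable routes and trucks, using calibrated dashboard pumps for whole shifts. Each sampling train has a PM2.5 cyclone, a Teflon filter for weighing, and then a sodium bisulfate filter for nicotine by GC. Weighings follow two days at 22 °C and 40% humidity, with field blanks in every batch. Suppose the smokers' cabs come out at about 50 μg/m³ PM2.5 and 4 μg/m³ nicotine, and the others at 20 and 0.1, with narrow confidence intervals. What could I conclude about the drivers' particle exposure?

The Teflon filter meets the smoke first, so adsorbed nicotine vapour could be weighed as particles, and field blanks would not correct for it. To explain the 30 μg/m³ difference, however, the filter would have to retain nearly 90% of the nicotine, passing only the 4 μg/m³ found downstream, and hold it through two days of conditioning. Teflon takes up little vapour. Even retention equal to the entire downstream amount would leave a difference of 26 μg/m³. The ratio of excess particles to nicotine, about eight to one, is also reasonable for secondhand smoke.

A dashboard sampler measures cab air, which limits the scope of the result. A smoker directly inhales roughly 10 mg of particulate matter per cigarette, whereas breathing about 8 m³ of this air over a shift adds only about 0.24 mg above the non-smokers' intake.

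The supported conclusion is that smoking drivers work in cab air containing about 2.5 times as much PM2.5, an excess of about 30 μg/m³ averaged over a shift. With comparable routes and trucks and a fortyfold nicotine contrast, tobacco smoke is very likely the main cause. This should be reported as in-cab exposure, excluding the much larger dose from puffing.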